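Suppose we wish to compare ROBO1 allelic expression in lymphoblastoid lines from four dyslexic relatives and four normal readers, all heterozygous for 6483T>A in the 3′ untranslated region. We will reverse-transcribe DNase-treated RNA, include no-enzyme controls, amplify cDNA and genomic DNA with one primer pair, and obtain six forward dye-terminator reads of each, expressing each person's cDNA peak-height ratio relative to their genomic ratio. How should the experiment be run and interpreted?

The natural reading is that a normalised ratio near 1 means both ROBO1 copies are expressed equally, while a reproducible departure means one contributes less RNA.

Could the marker itself create that departure? Dye terminators do give unequal peaks depending on the base and its neighbours, and one allele might amplify slightly better. However, heterozygous genomic DNA provides a known 1:1 mixture, read with the same primers in the same sequence context. If T reads 1.3 times as high as A for technical reasons, it does so in both templates, and division removes the factor. To mislead, the bias would have to be specific to cDNA, and to produce a group difference it would also have to spare controls carrying the same SNP. Neither is likely here.

Place the primers within the same exon, process both groups together, and confirm that the no-enzyme controls are blank. From unsaturated traces, divide each person's mean cDNA A/T ratio by their mean genomic ratio. Compare log ratios with four people per group, using the six reads to estimate technical precision, and establish which allele lies on the relatives' shared haplotype.

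If controls cluster near 1 while that allele reads, for example, 0.6 relative to its partner in the relatives, it yields about 40% less RNA in these lines. The straightforward reading holds, and such a result indicates real allelic imbalance.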